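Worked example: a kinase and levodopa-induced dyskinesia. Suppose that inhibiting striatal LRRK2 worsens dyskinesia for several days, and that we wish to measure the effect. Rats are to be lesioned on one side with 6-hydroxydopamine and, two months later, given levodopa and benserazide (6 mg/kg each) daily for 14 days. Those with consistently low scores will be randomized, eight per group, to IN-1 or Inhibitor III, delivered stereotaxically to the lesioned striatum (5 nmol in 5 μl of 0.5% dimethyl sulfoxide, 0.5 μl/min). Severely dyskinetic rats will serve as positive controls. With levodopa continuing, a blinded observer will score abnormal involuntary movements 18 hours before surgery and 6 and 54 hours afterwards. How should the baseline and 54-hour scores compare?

By the time of surgery, the rat's denervated striatum has experienced two weeks of daily dopamine surges. A consistently low scorer has room to worsen, and its response should be fairly settled. Continued priming or regression towards the mean could lift its score slightly, but three more days are unlikely to transform a repeatedly mild response.

The animal then undergoes anaesthesia, needle insertion and a ten-minute infusion. Could this itself increase the movements? The solvent amounts to only 25 nl of dimethyl sulfoxide, already dilute and soon dispersed, so an effect two days later is improbable. The needle and 5 μl volume cause local injury and swelling, and at six hours the rat may still be sore or sluggish, making that score harder to interpret. By 54 hours it should have largely recovered. To mimic the inhibitors, the injury would have to produce a sustained increase in levodopa-evoked movements, whereas little change or temporary suppression is more likely. Vehicle-infused low scorers would establish this directly, which the severely dyskinetic controls cannot do.

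Meanwhile, the neurons near the needle meet a nominal 1 mM inhibitor solution, which then spreads and clears. Some compound may precipitate, and little may remain active by 54 hours, but these inhibitors act at far lower concentrations and the supposed worsening lasts several days. The rat should therefore still be in the affected state. The baseline and final sessions are also exactly 72 hours apart, so they can sample the same interval after the daily levodopa dose.

Scores at 54 hours should be higher than baseline in both the IN-1 and Inhibitor III groups, moving towards those of the positive controls without necessarily reaching them. The positive controls should remain high and roughly stable. Surgery and solvent are unlikely to account for a clear rise.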